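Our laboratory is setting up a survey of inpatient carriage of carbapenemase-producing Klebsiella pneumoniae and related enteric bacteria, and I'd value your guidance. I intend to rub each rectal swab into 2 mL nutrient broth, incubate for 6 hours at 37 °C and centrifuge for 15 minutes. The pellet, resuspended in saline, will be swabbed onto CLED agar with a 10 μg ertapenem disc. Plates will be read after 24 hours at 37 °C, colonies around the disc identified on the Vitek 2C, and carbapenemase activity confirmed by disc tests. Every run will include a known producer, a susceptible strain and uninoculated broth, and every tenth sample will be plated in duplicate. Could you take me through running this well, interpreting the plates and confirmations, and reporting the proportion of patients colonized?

I first wonder whether saline could restore Proteus swarming on electrolyte-deficient CLED. A swab delivers roughly 0.1 mL, under 1 mg of salt into about 20 mL of agar, which is too little to matter.

Next, the broth and spin enrich all the flora, and CLED supports enterococci, yeasts and Pseudomonas, which can grow up to an ertapenem disc. ESBL or AmpC producers with porin loss can too. That means extra picking, but identification and confirmation should exclude them.

Conversely, weak producers, especially OXA-48 types, may stop well short of the disc. Picking generously should recover most, although very sparse carriage can escape.

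So I would run this as planned, resuspending in a small fixed volume, spreading evenly and letting the surface dry before adding the disc. I would accept runs when the producer grows near the disc, the susceptible strain gives its expected zone and the blank stays sterile. I would pick every colony type within the zone, plus those at the edge of reduced zones (roughly 27 mm or less, checked locally, since Mueller-Hinton breakpoints don't transfer). After purifying on blood agar, I would Gram stain, identify and test Enterobacterales by the modified carbapenem inactivation method. Meropenem zones of 6–15 mm, or 16–18 mm with pinpoint colonies, are positive, clear zones of at least 19 mm are negative, and the rest need repeating. I would report patients with a confirmed producer over patients with valid cultures, counting each once, with a 95% confidence interval, species breakdown, unresolved results and duplicate agreement.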